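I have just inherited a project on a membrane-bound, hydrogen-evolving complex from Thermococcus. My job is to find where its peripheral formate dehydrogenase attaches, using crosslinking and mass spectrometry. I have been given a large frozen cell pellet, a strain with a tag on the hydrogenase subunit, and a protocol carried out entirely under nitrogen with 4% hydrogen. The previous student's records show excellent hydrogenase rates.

That hydrogen is a substrate, and it could keep my complex reduced throughout purification. E. coli formate hydrogenlyase stays active under such gas yet loses its formate dehydrogenase, whereas air preserves some binding despite active-site damage. I cannot assume that one enzyme predicts mine. I will divide a portion of the pellet, purify in each atmosphere with identical lysis and buffers, and compare the ratio of formate dehydrogenase to tagged subunit. I will scale up whichever retains more, even if its rates are poor, and report any air exposure with the contacts.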